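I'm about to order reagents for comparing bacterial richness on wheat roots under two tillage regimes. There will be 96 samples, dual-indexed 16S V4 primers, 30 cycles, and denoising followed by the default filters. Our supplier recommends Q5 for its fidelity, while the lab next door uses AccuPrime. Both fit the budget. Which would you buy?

Ask what the selling point leaves out. A specification ranks products only for the fault it measures, and the winner may lose badly on a fault your analysis can't repair.

Here denoising cuts the advertised fault, wrong bases, about tenfold. Chimeras, from unfinished copies priming on related root bacteria, frequently survive filtering. They would inflate your richness estimates, perhaps unequally between regimes.

I'd start with AccuPrime. Better fidelity doesn't bring fewer chimeras: expect about 8% with Q5 and 1% with AccuPrime, although Q5 makes half the base errors. Those sizes come from one laboratory, so get small packs first. Amplify a mock community and a few root extracts with each, at 30 and 25 cycles. Measure chimeras against the mock's known sequences, since a low percentage removed by your caller may just mean poor detection. Place the full order on that result, denoised errors and yield.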